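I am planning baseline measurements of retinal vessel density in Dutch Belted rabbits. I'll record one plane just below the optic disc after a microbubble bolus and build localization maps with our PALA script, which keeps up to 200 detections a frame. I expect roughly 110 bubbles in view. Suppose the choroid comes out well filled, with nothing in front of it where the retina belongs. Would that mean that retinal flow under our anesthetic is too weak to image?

I couldn't conclude that. PALA capped at 200 can erase the rabbit's retinal vessels from a recording that contains them. My estimate of 110 is no protection, because this happens even when the cap exceeds the usual count from a pipeline that resolves the retina.

Before touching the anesthetic, I need to rerun the very same frames with the cap off and every other setting fixed. I'll save the number of detections in each frame and compare the retinal band with a patch of vitreous, which has no vessels. Extra dots everywhere would prove nothing. Coherent vessels standing above that background would mean the cap had hidden them.

I must not take density from that picture, though. Uncapped PALA adds too many false positions in the rabbit eye. For the baseline I'll acquire at 15.625 MHz and 1,000 frames per second and use the processing that gives distinct retinal and choroidal vessels on a low background:

1. I'll register the frames by phase correlation.
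2. I'll filter by singular value decomposition, with an adaptive cutoff over 800 frames, and add a 50 Hz high-pass filter.
3. I'll subtract the standard deviation of the vitreous intensity from the entire dataset.
4. I'll split the signal by flow direction and localize with a 3 × 3 pixel Gaussian kernel.
5. I'll link positions by Kuhn-Munkres assignment and keep tracks lasting at least 10 consecutive frames.

It is tempting to paste just the subtraction into our script, but the improvement belongs to the whole package, whose localizer and clutter cutoff also differ from PALA's. I'll copy all of it first.

If the uncapped retina is still blank, I'll examine the filters, the plane, sensitivity and then actual perfusion. If it comes back, I'll leave the anesthetic alone and replace the processing.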